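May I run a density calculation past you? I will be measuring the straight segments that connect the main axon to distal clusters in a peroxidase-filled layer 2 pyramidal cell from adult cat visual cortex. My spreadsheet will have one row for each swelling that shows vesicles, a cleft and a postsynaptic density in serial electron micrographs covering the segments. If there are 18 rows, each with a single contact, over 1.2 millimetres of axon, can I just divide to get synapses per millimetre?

Yes, divide the count by the length. Counts on these segments come out too high when swellings are identified by light microscopy alone, because about half, including the very small ones, are bulges with mitochondria and no vesicles. Every row in your spreadsheet will already be a synapse identified by its ultrastructure, so those bulges cannot enter the total. Give each row its full value. With 18 contacts over 1.2 millimetres, report 15 synapses per millimetre for those segments.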